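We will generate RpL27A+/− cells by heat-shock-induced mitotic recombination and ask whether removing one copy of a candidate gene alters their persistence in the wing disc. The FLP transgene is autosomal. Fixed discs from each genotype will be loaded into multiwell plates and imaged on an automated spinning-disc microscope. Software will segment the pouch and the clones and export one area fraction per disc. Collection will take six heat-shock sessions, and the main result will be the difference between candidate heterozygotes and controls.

Larvae will be sexed before dissection, placed in separate wells, and compared only with controls of the same sex from the same heat-shock session. Minute cells occupy markedly less of the pouch in males. This holds for mitotic recombination as well as flip-out clones, and it persists with autosomal FLP. Automated imaging cannot remove the bias, since a plate with extra females would still resemble a rescue.

Both sexes will come from the same vials. For each sex, we will model loser area divided by pouch area against genotype and session. We will also report the male–female gap in our controls, as the existing evidence comes from a single laboratory.

Competitive death will be a separate outcome. Stacks of apoptosis-stained discs will span the whole epithelium to capture basal dying cells. We will calculate the apoptotic fraction of losers within 8 µm of winners and in clone centres. We expect no detectable sex difference at borders, and will treat a coverage change without a change in border death as suggesting altered growth.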